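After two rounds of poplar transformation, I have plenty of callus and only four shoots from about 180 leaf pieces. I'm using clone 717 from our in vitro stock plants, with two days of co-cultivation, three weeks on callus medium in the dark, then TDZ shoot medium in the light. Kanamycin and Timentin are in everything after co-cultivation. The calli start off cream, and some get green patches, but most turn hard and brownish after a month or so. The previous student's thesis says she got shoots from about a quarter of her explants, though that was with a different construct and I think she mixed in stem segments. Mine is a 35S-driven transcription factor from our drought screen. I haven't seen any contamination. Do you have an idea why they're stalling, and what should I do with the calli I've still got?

My first suspect is your transcription factor. Clone 717 normally regenerates well, and constitutive expression of drought regulators often inhibits growth. Next is the culture routine, since hard, brown callus also follows infrequent transfers, tired TDZ stock or too long on auxin. Explant choice could contribute too, as stems and petioles often respond better than older leaves.

Move the calli you have onto fresh shoot medium now, with about 0.2 µM TDZ. Trim off the brown tissue, keep the green and cream parts, maintain both antibiotics and transfer every two weeks, starting in dim light. Put any buds on about 0.1 mg/L BAP without TDZ to elongate. Give them another six to eight weeks, and discard any that are brown throughout.

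Next round, run your construct beside an empty vector or the student's construct, plus uninfected explants without kanamycin. Use young leaves and stem segments in each, scored separately. If only yours stalls, switch to an inducible promoter or a stress-responsive one such as RD29A. If both constructs stall, check your kanamycin dose against her thesis and try a gentler inoculum. If everything stalls, remake the hormone stocks and shorten the callus stage to two weeks.

Propagate your four shoots and check their transgene expression. If all are escapes or weak expressers, that also points to the gene.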